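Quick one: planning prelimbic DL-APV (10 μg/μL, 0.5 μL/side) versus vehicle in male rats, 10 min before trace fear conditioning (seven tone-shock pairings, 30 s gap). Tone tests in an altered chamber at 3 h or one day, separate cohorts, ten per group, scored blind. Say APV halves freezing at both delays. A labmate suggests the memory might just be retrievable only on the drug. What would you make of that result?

Let's draw the timeline. APV is present during training, has probably largely cleared by 3 h, and is gone by one day. Both cohorts therefore learn on the drug and are tested mostly or entirely off it, so your labmate is right that the two delays don't formally exclude state dependence.

What would that explanation require, though? The rats would have to form a normal memory, with the drug state such an important retrieval cue that removing it costs half the freezing. That is most plausible for systemic drugs that change the animal's whole internal state. Here we are putting 5 μg per side into a small cortical region, while the tone, a strong retrieval cue, stays the same. We also have a direct alternative: bridging a 30 s gap relies on sustained prelimbic activity and associated plasticity, and NMDA receptors support both. Blocking them should weaken the association as it forms. State dependence is possible, but it is unlikely to account for a loss this large.

We might also wonder whether leftover APV suppresses freezing at 3 h. It could contribute a little, but it cannot explain the same deficit a day later in separate animals. Residual drug and state dependence would each tend to make the two delays differ, in opposite directions, and we have no such difference to explain.

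So we would read this as prelimbic NMDA receptors being needed for normal acquisition or very early stabilisation of trace fear memory. The deficit at 3 h argues against an effect confined to late consolidation, although it cannot separate encoding from the processes just after it. If we needed to exclude your labmate's idea formally, we would cross APV or vehicle at training with APV or vehicle at test. I would expect no rescue, and we don't need that experiment to justify the present plan.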